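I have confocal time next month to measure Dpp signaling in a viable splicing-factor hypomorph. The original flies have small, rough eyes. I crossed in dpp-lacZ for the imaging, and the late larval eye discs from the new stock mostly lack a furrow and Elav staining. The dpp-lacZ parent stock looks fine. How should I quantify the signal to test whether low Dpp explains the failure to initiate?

Your original flies make eyes, so their furrows must start. Adding dpp-lacZ may have worsened the hypomorph despite being harmless alone, though only a direct comparison will tell. Rear wild types and hypomorphs, each with and without the reporter, at one temperature. Score furrow presence and the Elav-positive fraction of the eye field. If the mutation does more harm with dpp-lacZ, treat that chromosome as a modifier. Classify the defect in reporter-free discs, and spend your confocal time measuring phospho-Mad in them and their controls.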